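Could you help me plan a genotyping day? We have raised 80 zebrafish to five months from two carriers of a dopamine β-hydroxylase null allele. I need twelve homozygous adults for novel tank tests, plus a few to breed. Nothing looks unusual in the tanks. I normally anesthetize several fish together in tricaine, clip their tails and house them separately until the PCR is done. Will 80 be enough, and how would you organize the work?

Eighty should give you about 20 homozygotes, provided they survive the clipping. Adult dbh−/− fish often die after the customary 0.16 mg/ml tricaine, whereas they survive 0.08 mg/ml. Use the lower concentration for the whole group, beginning with fish number one. Trying your normal bath on a few first would be falsely reassuring, because three in four are not homozygotes.

1. Make a buffered bath from 4 ml of 4 mg/ml tricaine stock and 196 ml of system water.
2. Put in only one fish at a time. Clip once it has lost equilibrium and no longer reacts to a light tail pinch, while its gill covers are still moving steadily.
3. Expect to wait longer than you are used to, and do not add stock for slow individuals. No dose between the two has been shown to be safe. Let a persistently responsive fish recover uncut, and discuss another option with your veterinarian.
4. Transfer each clipped fish immediately to fresh system water, flushing the gills if its breathing weakens. Watch until it swims normally, then check it later that day and the following morning.
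5. Record recovery times, and genotype any fish that dies. The expected homozygote count is N/4, with a standard deviation of √(3N/16), which here means 20 give or take about 4. Mutants normally reach adulthood at Mendelian ratios, and deaths clustered among them after clipping implicate the procedure.
6. Propagate the line through heterozygotes, since homozygotes sometimes die during or shortly after mating. If you do breed them, hold some in reserve, handle them little and inspect them afterward.

These doses come from routine experience in a single laboratory, with no dose-response curve or known mechanism. Your records from step 5 will show how well the lower one works in your hands.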